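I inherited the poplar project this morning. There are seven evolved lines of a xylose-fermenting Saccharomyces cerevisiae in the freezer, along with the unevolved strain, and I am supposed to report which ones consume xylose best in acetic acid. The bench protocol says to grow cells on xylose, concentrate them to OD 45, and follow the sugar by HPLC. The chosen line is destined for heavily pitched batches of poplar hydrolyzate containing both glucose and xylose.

What will the winner actually have to do? It will use mostly glucose first, then get going on xylose with acid present. Evolution could have improved that handover without raising the eventual rate, and this protocol would never show it. Using only glucose starters might hide the opposite kind of gain, so I need both.

I'll split all eight strains between defined media with 50 g/L of either sugar. I must catch them at the same stage with sugar left, or the glucose cells may lose their repression early. After a sugar-free wash, they go straight into 60 g/L xylose at 0, 5, 10 and 15 g/L acetic acid, with equal pH and aeration.

I mustn't trim off the slow start. My rate is xylose consumed divided by time and mean biomass, from pitching to a shared cutoff before any flask empties.

I don't know that rankings flip in this yeast, whose xylose pathway is regulated differently, so I'll test the strain × preculture interaction. If they do, I'll favor the glucose-grown leaders and check them in poplar hydrolyzate.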